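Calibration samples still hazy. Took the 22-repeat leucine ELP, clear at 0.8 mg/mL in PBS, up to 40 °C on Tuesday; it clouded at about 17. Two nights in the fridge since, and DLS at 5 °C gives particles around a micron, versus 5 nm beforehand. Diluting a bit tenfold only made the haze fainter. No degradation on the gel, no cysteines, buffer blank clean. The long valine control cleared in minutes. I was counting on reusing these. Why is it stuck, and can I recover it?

Most likely the leucine ELP has formed kinetically trapped aggregates, and there's a fair chance of recovering it. Short, hydrophobic ELPs can stay aggregated far below their cloud point, especially above roughly 0.4 mg/mL, perhaps because they pack tightly. Long valine ELPs redissolve readily. Persistence after dilution argues against a simple shift in transition temperature.

First bath sonicate an aliquot on ice for 30 minutes to break up the particles, topping up the ice as needed. This doesn't work in every lab, so check it unspun by DLS at 5 °C before treating the rest. If particles remain, add cold buffer and repeat.

Failing that, try two small aliquots side by side:

- Dialyse one against cold water overnight, since removing salt favours dissolution. If it clears, treat the rest likewise and return it to cold PBS.
- Bring the other to 6 M guanidine hydrochloride and mix overnight at 4 °C. This is the likelier rescue. Dialyse into cold PBS below 0.4 mg/mL, stepping down through 3 M and 1 M, with a 2 to 3.5 kDa membrane.

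Spin the recovered material at 16,000 g for 15 minutes at 4 °C and remeasure the concentration. Reuse it only if DLS returns to about 5 nm and the cloud point matches the original at the same concentration. If it aggregates again, use fresh stock.

For future calibrations, stop 2 to 3 °C past clouding and cool immediately. Treat the leucine aliquots as single use until you've shown that they survive that gentler cycle.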